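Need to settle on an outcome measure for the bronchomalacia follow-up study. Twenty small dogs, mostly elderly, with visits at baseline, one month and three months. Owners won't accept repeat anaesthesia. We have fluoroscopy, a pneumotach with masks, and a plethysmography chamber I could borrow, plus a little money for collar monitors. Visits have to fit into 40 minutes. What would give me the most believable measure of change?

I'd make cough frequency recorded at home the primary outcome. It matters to owners, takes little visit time, and averages out good and bad days. Record seven nights at each time point and analyse coughs per hour on a log scale. Buy collars only if they provide raw audio or pass a check against hand counts in a few of your dogs. Otherwise, put a cheap recorder by the bed and have someone count coughs blind to visit.

At visits, collect the same owner questionnaire, weight, medication and a six-minute walk distance where mobility allows. Add awake fluoroscopy at baseline and three months, with fixed positioning and blinded scoring of shuffled clips. Make that primary only if your treatment should change the collapse itself, since bronchi are hard to measure in small dogs and their calibre varies with effort.

I'd skip the chamber, as acclimatisation would eat much of your 40 minutes. If you want a breathing measure, use the mask in dogs that accept it readily. Loop indices can stay normal despite marked collapse, but severe cases can show a long, low expiratory tail on a flow-time plot. Measure the fraction of expiratory time spent below 25% of peak flow after the peak. Keep it exploratory and repeat it at baseline, since it may miss milder disease and isn't known to track improvement.

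Record two baseline weeks, so you know how much change is just noise. Dogs tend to enrol during a bad spell and improve anyway, so if you want to credit a treatment, include a randomised delayed-start group if you can.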